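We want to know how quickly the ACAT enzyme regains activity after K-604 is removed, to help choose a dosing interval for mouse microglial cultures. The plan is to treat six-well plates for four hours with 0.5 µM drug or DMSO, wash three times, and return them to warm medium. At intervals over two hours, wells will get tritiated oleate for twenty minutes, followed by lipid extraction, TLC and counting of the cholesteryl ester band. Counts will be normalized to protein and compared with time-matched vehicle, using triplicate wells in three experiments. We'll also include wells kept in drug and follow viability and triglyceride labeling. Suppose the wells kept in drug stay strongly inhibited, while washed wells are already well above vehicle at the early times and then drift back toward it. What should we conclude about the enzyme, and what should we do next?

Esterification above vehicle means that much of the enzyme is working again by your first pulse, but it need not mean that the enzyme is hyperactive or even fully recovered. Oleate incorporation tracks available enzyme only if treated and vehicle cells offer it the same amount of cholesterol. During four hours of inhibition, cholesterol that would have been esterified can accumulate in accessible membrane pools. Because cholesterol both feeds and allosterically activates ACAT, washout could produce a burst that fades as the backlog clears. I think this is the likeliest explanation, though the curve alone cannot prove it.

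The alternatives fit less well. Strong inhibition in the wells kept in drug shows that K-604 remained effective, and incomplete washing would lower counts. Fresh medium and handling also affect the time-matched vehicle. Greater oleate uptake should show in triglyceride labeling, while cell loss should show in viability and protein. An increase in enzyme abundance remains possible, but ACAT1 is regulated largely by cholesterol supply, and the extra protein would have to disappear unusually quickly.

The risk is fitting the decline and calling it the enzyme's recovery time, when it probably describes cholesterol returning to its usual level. Even the fraction of enzyme working at the first pulse is uncertain until cholesterol is held constant. That calls for detergent lysates assayed in mixed micelles with excess cholesterol and labeled oleoyl-CoA. Would a reversible inhibitor stay with the enzyme through that handling? First principles cannot say. There is experimental evidence, though limited, that K-604 inhibition survives CHAPS solubilization and dilution into micelles, although other compounds may behave differently. Confirm it in your cells by harvesting unwashed wells at a few doses and looking for dose-dependent inhibition.

Then collect washed drug and vehicle wells at intervals from 15 to 120 minutes, keeping the reaction within its linear range, and compare their activities per milligram of protein. If lysate activity rises gradually to vehicle while intact cells overshoot, accumulated cholesterol is the likely source of the burst. Draw no recovery time from the present curve, and let the lysate time course tell you how long a gap in dosing the cultures can have before inhibition fades.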